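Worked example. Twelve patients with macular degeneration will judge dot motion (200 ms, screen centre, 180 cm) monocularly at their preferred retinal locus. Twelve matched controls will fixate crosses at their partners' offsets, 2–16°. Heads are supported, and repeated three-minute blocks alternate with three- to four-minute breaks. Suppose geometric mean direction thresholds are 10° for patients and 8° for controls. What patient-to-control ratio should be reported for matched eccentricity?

Apart from disease, the main difference between your groups is how they hold the stimulus in place. Patients use a practised retinal locus, while controls look at an offset cross and attend sideways. Unsteady fixation in controls would not cancel in the ratio, since it could raise only the denominator. However, 2–16° is a comfortable range of eye rotation, and healthy observers typically hold a visible cross to within a fraction of a degree. Drift over 200 ms is smaller still. Changing thresholds by anything like 25% would probably take displacements of degrees, and supported heads, short blocks and generous rests make that unlikely. The brief presentation also leaves almost no time for a glance triggered by the dots.

I also considered the blind spot, since your largest offsets reach its position about 15° into the temporal field. A patient's preferred locus cannot lie on the optic disc, though, so testing the partner's corresponding eye at the same offset and direction gives essentially the same geometry. Both groups also view the same screen location at 180 cm, so stimulus size and speed match.

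You should report a patient-to-control ratio of 10/8 = 1.25, meaning that patients' direction thresholds are 25% higher at matched eccentricity. With complete pairs, this equals the geometric mean of the twelve individual ratios, and its confidence interval comes from the paired log differences. No correction for the controls' gaze position is needed.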